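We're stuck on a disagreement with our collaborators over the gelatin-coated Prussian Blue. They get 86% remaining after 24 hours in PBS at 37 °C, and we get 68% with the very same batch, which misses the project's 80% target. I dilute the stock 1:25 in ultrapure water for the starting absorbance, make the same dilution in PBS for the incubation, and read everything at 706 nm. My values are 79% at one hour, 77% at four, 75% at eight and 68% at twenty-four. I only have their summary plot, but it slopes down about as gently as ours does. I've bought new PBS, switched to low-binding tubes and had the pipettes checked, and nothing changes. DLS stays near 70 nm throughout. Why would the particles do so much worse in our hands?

Your particles are probably doing just as well as theirs, and the two labs are defining 100% differently. Moving Prussian Blue from water to pH 7.4 shifts its band to shorter wavelengths and lowers it within seconds, probably because water bound to surface iron loses a proton. This is reversible, but your water reference counts it as loss. Your 24-hour value divided by your one-hour value is 68/79, or 86%, which matches their result. The similar slopes point the same way, and the steady DLS argues against aggregation.

To settle it:

1. Ask what their 100% is. Get the diluent, the delay between mixing and reading, and ideally the raw absorbances. I expect they use their first reading in PBS.

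2. Measure the initial step, since its size may vary with formulation. Dilute the stock 1:25 into water and PBS in triplicate, and read against matching blanks immediately and at 5, 15 and 60 minutes. If PBS starts at about 80% of water, you have accounted for the gap. Scan from 500 to 900 nm too, to find the peak in PBS, probably around 685 to 690 nm.

3. Repeat the 24-hour incubation, reading at that peak throughout and using each tube's immediate PBS reading as its own 100%. Prewarm the buffer and fix the delay before that reading, say at one minute.

If PBS instead starts near the water value and falls over the first hour, the early loss is probably real, as Prussian Blue can hydrolyse at pH 7.4. Your collaborators could be missing it by taking their first reading late. If they turn out to use a water reference too, compare PBS recipes and measured pH, then swap buffers.

Before claiming the 80% target, agree in writing on the PBS reference, wavelength and timing. I would report the initial change from water to PBS and the subsequent 24-hour retention separately. With a PBS baseline, you will probably land around 85% and pass.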